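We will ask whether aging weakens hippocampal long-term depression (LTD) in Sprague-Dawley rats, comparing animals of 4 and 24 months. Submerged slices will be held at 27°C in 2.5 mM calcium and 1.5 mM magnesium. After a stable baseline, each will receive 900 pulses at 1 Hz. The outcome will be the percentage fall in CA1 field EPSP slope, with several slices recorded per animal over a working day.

Dissection will be logged as time zero, and each slice will be classified by the time its train starts. Both ages will be recorded at 3–5 hours and at 5–7 hours, with start times balanced across ages inside each window.

This schedule is needed because LTD takes hours to emerge in these slices. It is absent at 1–3 hours, so an ordinary recovery period can leave nothing to compare. At 3–5 hours, aged slices show about half the adult LTD or less. By 5–7 hours, both ages show robust LTD and the gap largely closes. A daily average would hide the early deficit, while a single matched window would give only one of the two answers.

Slices will be averaged within each rat and window, making the rat the unit of analysis. Neither window will be presented as the state of the intact brain. We will report two separate aged-minus-adult differences, one for each window, with their confidence intervals and each group's train start times.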